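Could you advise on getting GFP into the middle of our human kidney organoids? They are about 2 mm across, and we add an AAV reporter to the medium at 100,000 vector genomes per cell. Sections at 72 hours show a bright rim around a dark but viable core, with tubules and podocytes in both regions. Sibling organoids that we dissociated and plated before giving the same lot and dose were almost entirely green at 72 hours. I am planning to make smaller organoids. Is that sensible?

Yes, go ahead. Poor labelling in kidney cultures often comes from the capsid: AAV2 and AAV9 can miss most cells even in a monolayer, which is why AAV6 is the usual starting choice. When that is the cause, exposing the cells does little to help. Your plated siblings turned almost entirely green with the same lot, dose and timing, so your vector enters these cells and expresses quickly enough. Limited access is the reasonable explanation for the dark core.

Make organoids in two or three smaller sizes, keeping the present size as a reference. Dissociate and count a sibling of each size so that every group still receives 100,000 vector genomes per cell. Keep them suspended individually in low-adhesion wells, and include untransduced controls.

After 72 hours, cut central sections and plot the positive fraction against depth. If access is limiting, the bright rim should stay about equally thick while the dark centre shrinks. Choose the largest size with adequate coverage, and stain with LTL and for PODXL to confirm that proximal tubules and podocytes still form and are labelled.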